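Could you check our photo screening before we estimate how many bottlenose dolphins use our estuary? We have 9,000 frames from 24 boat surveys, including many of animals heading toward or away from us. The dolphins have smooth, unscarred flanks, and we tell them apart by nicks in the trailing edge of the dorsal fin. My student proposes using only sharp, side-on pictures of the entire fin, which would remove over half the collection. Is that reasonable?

Yes, your student's rule suits these animals. A side-on requirement loses evidence when identity rests on sunken body scars, such as healed cookiecutter bites, which can show better from an angle. Your dolphins have smooth flanks, and their identifying features lie along an outline. Turning that outline away from the camera compresses the nicks and can hide small ones, so go ahead with conventional screening.

1. Rate every frame for focus, contrast, angle, and fin visibility, and let all four count toward acceptance.
2. Exclude oblique, blurred, or obstructed fins, and those too distant for a small nick to show. Fix the threshold before matching begins.
3. Rate distinctiveness separately. Admitting a bad picture because the fin is unmistakable makes well-marked dolphins easier to recapture than others.
4. Choose the best frame of each animal per encounter, and have two people agree on each match.
5. Build capture histories from the accepted frames, and correct the estimate for the proportion of dolphins without distinctive fins.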